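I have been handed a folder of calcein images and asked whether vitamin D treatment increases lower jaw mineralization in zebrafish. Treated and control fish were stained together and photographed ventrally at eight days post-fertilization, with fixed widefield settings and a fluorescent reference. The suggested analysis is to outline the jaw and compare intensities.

Could anything in the skin distort this outline? From about four weeks of age, the jaw bears breeding tubercles whose dead caps take up calcein, shed within a day and stain again 7–14 days later. In fish that old, I would exclude them by depth or position.

These are eight-day larvae, so tubercles have not formed, and the suggested analysis is appropriate. I will outline each jaw using the same landmarks, subtract mean background, divide by the reference and compare the groups.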